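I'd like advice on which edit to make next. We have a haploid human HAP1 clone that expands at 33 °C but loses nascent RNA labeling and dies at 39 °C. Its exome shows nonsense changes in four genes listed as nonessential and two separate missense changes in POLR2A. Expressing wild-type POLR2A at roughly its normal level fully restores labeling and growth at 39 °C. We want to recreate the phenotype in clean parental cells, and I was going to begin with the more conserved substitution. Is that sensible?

Yes, begin there. Nonsense changes in nonessential genes deserve attention when the causal gene is unknown, because a cell can tolerate losing a protein until heat makes it necessary. Your rescue at normal expression has identified POLR2A, however. Cells cannot live without the largest subunit of RNA polymerase II at any culture temperature, so you are looking for an altered protein that works at 33 °C and fails at 39 °C. You can leave the four stops aside.

First, confirm both substitutions and check their positions in the polymerase structure. Burial or contact with another subunit would strengthen your choice.

Next, knock the favored change into the parent and recover several independent clones at 33 °C. Verify that no wild-type allele remains, as HAP1 cells readily become diploid.

Then compare RNA labeling and growth at both temperatures with unedited cells and the original mutant, and confirm that wild-type cDNA reverses any defect. If the first substitution has no effect, try the other, followed by both together.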